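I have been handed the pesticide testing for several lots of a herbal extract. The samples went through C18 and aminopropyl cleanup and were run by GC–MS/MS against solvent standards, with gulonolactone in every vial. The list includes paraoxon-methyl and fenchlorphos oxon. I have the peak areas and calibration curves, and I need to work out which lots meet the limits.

Most people would compare readings directly with limits, expecting oxons to read high. But these two can read about half their true level, possibly because gulonolactone combined with matrix suppresses them while helping other analytes. Evidence is limited, so I will spike samples at the limit before extraction and run triplicates with and without protectant. I need 70–120% recovery after subtracting unspiked responses, with RSD at most 20%. Meanwhile, I will provisionally double only these two readings, holding lots above roughly half the limit for requantification.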